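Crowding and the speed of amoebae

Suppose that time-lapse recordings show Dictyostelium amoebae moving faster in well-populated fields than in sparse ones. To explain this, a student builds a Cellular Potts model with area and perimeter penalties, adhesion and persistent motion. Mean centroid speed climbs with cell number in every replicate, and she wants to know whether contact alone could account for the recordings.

First establish that the simulated amoebae stay whole. Size penalties do not keep a cell's pixels together, so propelled cells can fragment and slip through neighbours, inflating speed in every replicate alike. Colour cells individually and count each one's connected pieces, allowing for periodic boundaries. Then repeat all densities with a connectivity constraint, changing nothing else, and confirm that lone cells still crawl realistically. The trend may reverse. Treat a rise that vanishes with the fragments as an artefact, and be especially wary when directional persistence does not rise alongside speed.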